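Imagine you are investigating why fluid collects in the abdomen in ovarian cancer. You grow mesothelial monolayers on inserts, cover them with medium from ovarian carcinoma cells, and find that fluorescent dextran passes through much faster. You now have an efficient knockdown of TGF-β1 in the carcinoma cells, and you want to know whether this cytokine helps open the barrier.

Most people would compare the media at full strength, but a barrier already responding maximally may leak just as much with only the remaining cytokine and other secreted factors. Find the responsive range first. Run control medium from undiluted through 1:5, 1:20, 1:50 and 1:100, continuing until leakage declines. Settle on a strength slightly below the plateau, comfortably above background, and dilute both media identically in serum-free medium for your replicates. Your conclusion applies to that dose, so state it, together with any undiluted result.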